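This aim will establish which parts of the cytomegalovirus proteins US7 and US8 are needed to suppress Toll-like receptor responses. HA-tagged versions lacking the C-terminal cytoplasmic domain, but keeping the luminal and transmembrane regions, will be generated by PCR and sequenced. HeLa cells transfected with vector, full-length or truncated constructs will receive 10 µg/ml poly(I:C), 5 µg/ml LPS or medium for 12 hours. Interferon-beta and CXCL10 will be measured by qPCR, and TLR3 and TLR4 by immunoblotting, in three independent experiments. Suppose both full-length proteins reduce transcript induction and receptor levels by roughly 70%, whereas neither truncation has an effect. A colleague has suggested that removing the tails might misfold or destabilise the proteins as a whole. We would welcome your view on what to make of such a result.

The natural reading is that US7 and US8 each need their cytoplasmic tail to lower TLR3 and TLR4 and blunt the downstream response. Transcripts and receptor levels agree, and the full-length proteins show that the assay can detect suppression.

That reading would fail if truncation simply destroyed the proteins. However, these are type I membrane glycoproteins whose luminal domains fold in the ER, across the membrane from the deleted sequence. Both constructs retain that domain and its anchor, and such proteins usually tolerate losing their tails. To turn 70% suppression into none, both would have to be almost entirely misfolded or lost. That is unlikely, and probing the planned blots for HA will document their expression. A tail is more likely to govern sorting or recruit cytosolic partners, and either role would be a real requirement for it.

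The result would therefore support the conclusion that both tails are necessary for suppression, although it would not establish that they are sufficient or that they contact the receptors.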